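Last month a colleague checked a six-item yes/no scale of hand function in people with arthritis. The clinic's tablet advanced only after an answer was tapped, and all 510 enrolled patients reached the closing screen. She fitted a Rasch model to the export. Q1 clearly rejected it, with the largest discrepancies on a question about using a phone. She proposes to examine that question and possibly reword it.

Her proposal is reasonable. A Q1 rejection can be manufactured when an analyst replaces blanks with the most probable answer for each person and item. Such replacements are too predictable, and the test picks that up even after refitting. Here, however, the tablet required every answer and everybody finished. Each cell came from a patient, so that explanation does not apply, and the rejection is ordinary evidence of misfit.

She should carry on with the usual item review. Within each total-score group, she can compare the observed proportion answering yes to the phone question with the proportion the model expects. A flatter rise than expected would suggest that the question is ambiguous or reflects something besides hand function, such as familiarity with phones. She should also look for dependence between items and for differences between age groups at the same level of function. If these checks and patients' comments point to the wording, she should revise it and test the revised scale in a new sample.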